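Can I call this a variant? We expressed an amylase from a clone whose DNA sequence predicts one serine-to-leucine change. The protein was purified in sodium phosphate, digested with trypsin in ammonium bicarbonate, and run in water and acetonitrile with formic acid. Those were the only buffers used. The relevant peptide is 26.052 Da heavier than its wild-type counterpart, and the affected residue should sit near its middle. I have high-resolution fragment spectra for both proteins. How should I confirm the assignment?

Yes, treat it as an ordinary substitution and confirm it in the usual way.

A gain near 26 Da deserves extra thought when peptides have met triethylamine. Even new or distilled trialkylamines can carry aldehydes that modify N-termini, adding 12 Da with trimethylamine, 26 Da with triethylamine or 40 Da with tripropylamine. Pretreating those reagents with a primary amine suppresses the adducts. Your buffers were phosphate and ammonium bicarbonate, and neither they nor your mobile phases contain a trialkylamine. That source is absent, so you need no pretreatment or extra reagent controls.

1. Add the predicted variant to your search database alongside the wild-type protein and common contaminants. Search with your normal trypsin settings, modifications and false discovery threshold.
2. Check the precursor. Replacing serine with leucine adds 26.052 Da, which moves a doubly charged ion by 13.026 in m/z. Verify that the software picked the monoisotopic peak and that the error is within your usual tolerance.
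3. Locate the change. Both b and y ions should be heavier when they contain the substituted position, and unchanged when they do not. Look for consecutive fragments on either side of it. Their spacing should be 113.084 Da for singly charged ions, compared with 87.032 Da in the wild type.
4. Extract chromatograms for both peptides from both samples. The heavier peptide should belong to the variant preparation. It will probably elute later on a reversed-phase column, since leucine is more hydrophobic than serine. If you see both forms in one sample, inspect the preceding blank for carryover.
5. Report the precursor error and annotated fragment spectrum together with the DNA result. Routine fragmentation does not distinguish leucine from isoleucine, so that part of the identification comes from sequencing.

If these checks agree, you can report the substitution as confirmed.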